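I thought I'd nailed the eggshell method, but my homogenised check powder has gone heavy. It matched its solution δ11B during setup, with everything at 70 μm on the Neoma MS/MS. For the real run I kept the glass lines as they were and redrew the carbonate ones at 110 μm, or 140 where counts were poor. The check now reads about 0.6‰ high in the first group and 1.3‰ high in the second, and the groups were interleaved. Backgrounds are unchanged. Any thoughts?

The beam size mismatch is very likely the cause. On a Neoma MS/MS with a nanosecond laser, carbonate can read heavy when its beam is wider than that on the glass, possibly because the aerosol is coarser. Your lines use about 2.5 and 4 times the beam area, and your offsets track that extra area closely. Interleaving makes drift unlikely.

1. Confirm it by running the powder at 70, 110 and 140 μm in mixed order, about five lines each, against 70 μm glass. The 70 μm value should come back to normal.

2. Add a set at 140 μm with a quarter of the repetition rate. If the offset stays, that points to beam size itself rather than plasma load.

3. Rerun with glass, check and shells at one size, fluence, repetition rate and scan speed. Keep the sizes equal even though powder ablates faster than glass. Your proven option is 70 μm, with longer or repeated lines where counts are poor. Using 140 throughout may work, but verify it on the powder first.

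4. If you need mixed sizes, bracket each with glass or a carbonate standard at that size, keeping your check independent and running it at each size.

Should the powder now read high even at 70 μm, try a fresh pellet surface, clean the skimmer and compare gas flows with those from setup.

The existing shell data may be recoverable with a separate correction for each size, carrying its uncertainty through. Remeasure a few shells at 70 μm first, since powder and solid shell ablate differently and the powder's offsets may not transfer.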